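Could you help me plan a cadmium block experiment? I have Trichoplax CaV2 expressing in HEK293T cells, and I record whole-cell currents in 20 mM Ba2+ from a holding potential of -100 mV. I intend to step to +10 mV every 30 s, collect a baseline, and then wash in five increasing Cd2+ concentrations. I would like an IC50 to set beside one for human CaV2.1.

Change the voltage protocol before you add any cadmium. Ba2+ currents through Trichoplax CaV2 shrink from pulse to pulse on their own, even with 60 s rests at -100 mV. Because your concentrations rise with time, that loss would be counted as block, and cadmium would look too potent. It would distort any current-voltage curves too.

A brief, strong hyperpolarization stops the decay, so proceed as follows.

1. In every sweep, record a baseline at -100 mV, step to -200 mV for 50 ms, and go directly to +10 mV. Try 200 ms for the test step.
2. Return to -100 mV for 30 s.
3. In blocker-free solution, plot peak current against pulse number with and without the prepulse. Start dosing only once the prepulse gives a flat baseline.
4. Monitor leak, because -200 mV can stress the seal.
5. Give human CaV2.1 the identical waveform, although it is stable without it.

The mechanism is unknown, and you should not assume that the prepulse leaves block unaffected. Report each IC50 with its protocol, and confirm recovery on washout.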